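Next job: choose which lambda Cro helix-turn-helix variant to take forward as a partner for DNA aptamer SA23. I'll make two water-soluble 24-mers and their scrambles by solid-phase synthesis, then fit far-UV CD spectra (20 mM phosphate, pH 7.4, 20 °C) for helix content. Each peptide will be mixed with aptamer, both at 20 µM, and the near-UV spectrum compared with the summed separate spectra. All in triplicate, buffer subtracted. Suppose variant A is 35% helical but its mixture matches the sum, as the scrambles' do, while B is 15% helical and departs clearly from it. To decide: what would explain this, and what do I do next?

I'm measuring two different things here. Far-UV CD tells me how helical each free peptide is, while the near-UV difference mainly tells me whether the aptamer's base stacking changes. A short peptide can fold as it binds, and the right side chains matter more than preformed helix. Going from 35% to 15% helix plausibly costs around a kilocalorie per mole or less, which one good contact could repay.

Could aggregation be producing B's signal? At 20 µM, a 24-mer is only about 0.05 mg/mL, which is dilute for a water-soluble peptide. Small oligomers might shift the helix estimate, but they would also be present in the separate spectrum that I subtract. Condensation with DNA is conceivable, but a few positive charges per peptide supply roughly 100 µM charge against roughly 1 mM DNA phosphate, far short of neutralisation. B's scramble also has the same charge and does nothing, so this is unlikely.

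Could the detector run out of light? That much DNA gives an absorbance of roughly 10 at 260 nm in a 1 cm cell, so I'd use 1 mm. The DNA load is the same in every mixture, though, so it wouldn't single out B.

Could I be missing binding by A? With both partners at 20 µM, dissociation constants of 1, 20 and 200 µM give about 80%, 40% and 8% complex. Weak binding, or binding that leaves the bases undisturbed, could escape me, but neither gives me a reason to prefer A.

The likeliest explanation is that B binds SA23 in a way that depends on its peptide sequence and alters the DNA's conformation, possibly folding as it does so, while A's extra helix gives no detectable interaction. I'd take B forward and titrate it against the aptamer, alongside its scramble, to obtain affinity and stoichiometry.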